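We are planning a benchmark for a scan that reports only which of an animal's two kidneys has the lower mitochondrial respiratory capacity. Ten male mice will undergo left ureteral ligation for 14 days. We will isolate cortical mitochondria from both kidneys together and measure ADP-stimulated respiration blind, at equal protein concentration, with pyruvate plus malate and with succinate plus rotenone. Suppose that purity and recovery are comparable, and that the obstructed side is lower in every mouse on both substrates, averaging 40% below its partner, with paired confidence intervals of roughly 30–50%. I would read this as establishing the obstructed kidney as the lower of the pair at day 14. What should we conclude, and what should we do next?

The reading rests on respiration per milligram of isolated mitochondrial protein ranking the kidneys the same way as their tissue capacity, which you have not measured directly. For that to fail, the obstructed kidney would need enough extra mitochondria to offset a 40% deficit, roughly two thirds more. From what is known of two weeks of obstruction, it causes tubular atrophy, fibrosis and mitochondrial loss, which should widen the gap. The unsampled medulla is badly damaged too, so it offers no plausible reserve.

Could isolation selectively injure mitochondria from the diseased side? That might exaggerate the difference, but with comparable purity and recovery, parallel preparation and blind measurement, it is a strained explanation for the direction in every animal. A defect peculiar to one substrate also fails, since entry through complex I and complex II gives the same ordering.

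The more familiar objection is that the right kidney compensates and is not a normal control. Some of the gap could indeed reflect a rise on the right. Yet your scan reports only which kidney is lower, and that answer is the same whether one fell, the other rose, or both changed. Sham animals would address a question you are not asking. Chance is no serious rival either, because ten concordant pairs would arise about once in five hundred experiments if neither side tended to be lower.

I would therefore conclude, with high confidence, that the obstructed kidney is the lower of the pair at day 14 in these male mice, and move on to testing the scan without further respiration controls.

That next step has one weakness worth removing. If every ligation is on the left, a scan with a fixed leftward bias scores perfectly. Randomize the ligated side in the animals you scan, and score the blinded calls against each animal's own respirometry. Agreement will then show that the scan ranks kidneys correctly in this model of severe obstruction.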